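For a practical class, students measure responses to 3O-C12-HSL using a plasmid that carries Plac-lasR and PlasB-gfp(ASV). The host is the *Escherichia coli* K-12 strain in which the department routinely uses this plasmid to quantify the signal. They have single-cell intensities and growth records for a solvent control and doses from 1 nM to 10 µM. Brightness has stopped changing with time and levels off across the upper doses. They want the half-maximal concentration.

Fit the dose-response curve directly, using the existing host and measurements.

**1. How is the concentration obtained?**

Subtract the solvent mean from each dose's mean intensity and fit R = Rmax·cⁿ/(EC50ⁿ + cⁿ), where c is dose and n describes steepness. Report EC50 with its uncertainty, alongside growth and the fraction of cells ON.

**2. Does it matter that the host has no chromosomal lasR?**

It does not matter here. In *Pseudomonas aeruginosa*, Plac-lasR can yield no detectable activity, so a ΔlasI host retaining lasR is preferred until complementation is proven. This class has an *E. coli* host in which the cassette already works. Findings vary across hosts and labs, and students can verify their own combination by comparing dosed cells with the solvent control.

**3. Is a longer or wider experiment needed?**

No, because both plateaus are visible. More time is needed when fluorescence is still climbing, as can happen for hours in *P. aeruginosa*, where GFP(ASV) may have a six-hour half-life. Higher doses are needed when the curve has not flattened, which is possible even at 1 µM.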